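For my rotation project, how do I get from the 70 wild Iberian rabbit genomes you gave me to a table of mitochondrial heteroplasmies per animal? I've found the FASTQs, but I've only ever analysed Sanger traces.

Map the reads, call variants with a tool that reports allele fractions, then filter and merge. A heteroplasmy is the equivalent of a double Sanger peak, counted in reads. Get one rabbit working before looping over all 70.

Trim with fastp and map with BWA-MEM to the whole rabbit genome, including exactly one mitochondrial sequence, so nuclear copies of mtDNA (NUMTs) have somewhere else to go. Sort, mark duplicates and extract the mitochondrial reads with samtools, then check depth with samtools coverage.

Iberian rabbits carry two divergent mitochondrial lineages, A and B, and mapping to the wrong one can create false heteroplasmies even at high depth. Assign each rabbit by putting its samtools consensus sequence in a tree with known A and B mitogenomes, then remap with a complete mitogenome from its own lineage swapped in. Try a few of each against both references to see how much it matters.

Run GATK Mutect2 and FilterMutectCalls, both in mitochondria mode. Start with passing SNPs at 5 to 95%, with at least 200x depth and support on both strands. Calls near 100% are simply differences from the reference. Mask the control region's tandem repeats too. Split multiallelic sites with bcftools norm, then use bcftools query to export animal, position, alleles, depth and fraction. Convert positions back to the standard reference before merging, and keep animals with no calls in your summary.

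Expect zero to a few sites per rabbit. Dozens suggest contamination, NUMTs or mismapping. View your first calls in IGV, much as you would inspect a trace.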